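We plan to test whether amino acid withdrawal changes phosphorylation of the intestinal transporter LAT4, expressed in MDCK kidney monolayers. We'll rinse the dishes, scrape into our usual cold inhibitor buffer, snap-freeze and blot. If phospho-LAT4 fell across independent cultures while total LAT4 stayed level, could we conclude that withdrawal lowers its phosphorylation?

Scraping caught my eye, because it can mix a fragile target with surrounding enzymes that then eat away at it. In mouse intestine it can ruin LAT4 blots, probably because ruptured cells meet mucus and digestive proteases. That is why people take the time to wash the gut and release villi with cold EDTA.

That problem probably depends on gut contents, however, and a rinsed kidney monolayer has no pancreatic juice or intestinal mucus on it. Your usual buffer is the standard provision for the cells' own enzymes.

So yes, that result would support reduced phosphorylation at your antibody's site in these cells. Scrape and freeze as planned, and compare the ratio of phosphorylated to total LAT4 between treated and control cultures.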